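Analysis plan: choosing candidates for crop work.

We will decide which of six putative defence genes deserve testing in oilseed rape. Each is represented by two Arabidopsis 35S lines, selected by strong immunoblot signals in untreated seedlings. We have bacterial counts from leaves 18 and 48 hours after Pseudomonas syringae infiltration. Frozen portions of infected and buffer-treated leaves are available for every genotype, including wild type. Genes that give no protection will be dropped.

Ordinarily the seedling blots would count as proof of overexpression, but they can overstate or understate it during infection. Output from 35S may fall, persist or rise within a day, and native induction can erase a transcript advantage. Because laboratories' findings differ without explanation, we will check every line.

At both harvests, we will quantify total transcript and protein against infection-stable references. We will divide infected transgenic levels by infected wild-type levels for overexpression, and by buffer-treated transgenic levels for retention. Unprotective candidates lacking verified overexpression will be classed as untested rather than dropped.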